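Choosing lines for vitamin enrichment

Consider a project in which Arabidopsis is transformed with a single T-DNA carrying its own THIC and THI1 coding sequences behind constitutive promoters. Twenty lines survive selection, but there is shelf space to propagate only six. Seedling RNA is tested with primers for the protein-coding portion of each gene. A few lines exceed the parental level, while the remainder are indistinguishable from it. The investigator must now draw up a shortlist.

No line should be excluded on these readings. Seedlings carrying both transgenes can have parental transcript totals while their free thiamin is over an order of magnitude higher. The likely, though unproven, reason is that reduced endogenous expression offsets the added RNA. This applies to THI1 as well as to the riboswitch-controlled THIC. Base the shortlist on two further measurements. First, quantify each transgene's RNA with construct-specific primers that give nothing in the parent. Second, determine free thiamin, thiamin monophosphate and thiamin pyrophosphate individually by LC–MS/MS. Propagate the expressing lines with the best measured vitamin content.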